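A hasty reader would call all the RNA in a vesicle pellet "vesicle cargo". But when the vesicles come from flavivirus-infected cultures, virus particles are collected with them, and viral RNA joins the total without having been inside a vesicle.

Similarly, a simulation's depth profile places calcium ions at a membrane whether they touch the lipids or float among them, wrapped in water. Models with very different binding therefore look alike. Both measurements mistake being present for belonging.

**Exercise.**

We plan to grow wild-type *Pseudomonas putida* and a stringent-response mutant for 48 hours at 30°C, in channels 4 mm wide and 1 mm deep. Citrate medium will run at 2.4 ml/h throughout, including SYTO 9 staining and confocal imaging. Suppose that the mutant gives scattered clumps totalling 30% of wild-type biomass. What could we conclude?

**Solution.** Here too, location stands in for membership, so bystanders can inflate the count. The image corresponds to the pellet, and settled cells to the virus. Wall shear is only about 1 mPa, which can leave unattached cells in place, and the stain marks dead cells too. As with the calcium models, a large difference could look modest.

We could report only residual aggregates of untested attachment, since a severe defect may be passing for a partial one. Before imaging, flush every channel identically with warm medium, at a faster rate that clears drifting cells without tearing wild-type structures. Return to 2.4 ml/h and stain with SYTO 9 and propidium iodide. Only clumps that stay and are alive count as biofilm.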